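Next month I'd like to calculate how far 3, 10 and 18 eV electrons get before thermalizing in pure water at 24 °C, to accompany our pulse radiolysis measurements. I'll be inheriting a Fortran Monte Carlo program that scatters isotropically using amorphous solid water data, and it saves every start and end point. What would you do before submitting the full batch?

I would install liquid-derived elastic mean free paths along with their angular distributions, setting σ = 1/(nλ) for n = 33.4 nm⁻³. At your energies, the solid's elastic values overshoot the distances radiolysis implies. Turning them all up by one factor buys that match while leaving poor fits at low and high energy.

Other groups' results are mixed, so run both elastic sets, with everything else unchanged, against photoinjection distances, radiolysis separations and high-energy ranges. Stay with the inherited set if it passes all three. If it overshoots and liquid does better, submit with liquid.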